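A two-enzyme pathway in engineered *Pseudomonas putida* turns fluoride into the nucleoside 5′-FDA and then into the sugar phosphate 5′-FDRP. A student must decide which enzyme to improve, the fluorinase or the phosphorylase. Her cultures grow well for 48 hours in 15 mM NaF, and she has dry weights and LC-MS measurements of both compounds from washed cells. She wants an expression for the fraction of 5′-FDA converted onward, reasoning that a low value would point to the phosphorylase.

The expression must count all the product formed, so begin with how a molecule reaches the sample vial.

5′-FDRP is made in the cytoplasm, and its charge hinders passage through an intact bilayer. Prolonged fluoride exposure can damage membranes, however, while enough cells keep dividing to give an ordinary growth curve. Released product builds up in the medium, where most of it should be expected by harvest. Washing and extraction remove more. Her vial therefore holds a remnant, which could make an effective phosphorylase look slow.

Reversing those losses gives the procedure.

1. Collect medium, wash, and pellet from fresh cultures before fluoride addition and near 2, 24, and 48 hours. Calibrate the medium assay below 1 µM.

2. Spike parallel samples before processing, especially pellets. Recovery, r, is the increase measured divided by the amount added.

3. A fraction containing amount A gives concentration C = rA/V in volume V. Hence A = CV/r. Scale the medium, wash, and pellet amounts, M, W, and P, to one culture volume.

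4. Mass balance gives the total, T = M + W + P, and the extracellular share, M/T. If P is unquantifiable, inserting its quantification limit makes that share a lower bound.

5. Repeat for 5′-FDA, which can remain in cells despite being uncharged. The losses therefore do not cancel. In moles, and assuming no further breakdown, conversion is T(FDRP)/[T(FDRP) + T(FDA)]. Use this to choose an enzyme, and total product per dry weight to compare the resulting strains.

6. Check the membrane premise at 24 hours using propidium iodide fluorescence per cell density. Give producers and nonproducers NaF, equimolar NaCl, or no salt. Staining elevated only by NaF implicates fluoride.

7. Measure a cytoplasmic marker's extracellular share. A match with the product suggests lysis, while a much higher product share suggests export, small-molecule leakage, or intracellular breakdown.

The exit route is unsettled, but the sum holds whichever way product leaves.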